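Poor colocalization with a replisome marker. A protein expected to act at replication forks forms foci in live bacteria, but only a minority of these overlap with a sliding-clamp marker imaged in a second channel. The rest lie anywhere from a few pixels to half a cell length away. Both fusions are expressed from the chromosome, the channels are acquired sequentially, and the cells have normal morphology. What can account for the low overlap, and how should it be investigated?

Most likely the protein occupies forks only part of the time, and the other foci represent binding elsewhere or background. However, small and large separations usually have different causes, so exclude the measurement problems first.

1. Channel offset and movement can explain gaps of a few pixels, but hardly half a cell. Register the channels with multicolour beads, aiming for residual error below about 50 nm. Keep the delay under a second or image simultaneously, and repeat in reversed order. A consistent shift suggests misregistration, while improvement with shorter delays suggests movement.
2. Some forks may go undetected. Red proteins often mature slowly and bleach quickly, making true partners look unpaired. Compare clamp foci per cell with the number expected for the growth rate, and swap the fluorophores if it is low.
3. Some foci may be spurious. Run untagged and singly tagged strains through the same analysis. If the foci are faint, also express the fluorophore alone from the same promoter, since free fluorescent protein can give apparently immobile spots that untagged cells lack. Labs differ on this, so check how far your fusion exceeds that control. Bright, static, polar spots suggest aggregation, which calls for a monomeric tag or the other terminus. Test fusion function in a sensitized background, since normal morphology is weak evidence.
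4. The protein may work at other sites, such as gaps left behind forks, repair intermediates or transcription conflicts. Clamps also linger on new DNA, so confirm with a polymerase or helicase marker.
5. Fork visits may be brief or conditional. Time-lapse imaging reveals transient visits, and overlap that rises after mild replication stress suggests recruitment to stalled forks.

Begin with the beads and the existing images. Measure the distance from each focus to the nearest clamp focus, and compare it with a null made by pairing channels from different cells of similar length, since both proteins may simply favour the nucleoid. Report overlap in both directions, using a preset cutoff of around 200 nm.

The most informative follow-up is to block initiation and let replication finish, using slow growth to keep forks few and resolvable. Foci that persist do not need active forks, though they may be background. If the controls pass and overlap exceeds chance, minority colocalization is a credible result.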